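This guidance is for deciding whether to trust negative results from a commercial IgM-capture ELISA. The usual practice is to accept a run when the kit's positive and cutoff controls are in range. In at least one chikungunya kit design with a biotinylated detection antibody, those controls pass even when a faulty lot reads essentially every true positive as negative.

A patient's signal requires a complete chain of capture antibody, specific IgM, antigen, detection antibody and streptavidin-enzyme. In that design, low detection antibody activity breaks the chain for patient sera, but the controls give signal even without antigen or detection antibody. They are probably biotinylated IgM, which binds the capture antibody and streptavidin directly.

Include an independently confirmed, pathogen-specific IgM-positive serum in every run. If it does not read positive, withhold the negatives, whatever the kit controls show, and retest with another lot or assay.

A positive reading is necessary but not sufficient, since a chikungunya IgM ELISA can detect the independent serum and still miss more than half of true positives. Before trusting a new kit, lot or changed component, test several known positives ranging from weak to strong. One way to screen is with 8 to 10 known sera, including a negative, although estimating sensitivity takes a larger panel. For the run control, a weak but consistently positive serum is the first thing to try.

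To learn what the kit controls test, run them and a confirmed weak positive serum with all reagents, without antigen, and without detection antibody. A control that keeps its signal when the serum loses it cannot reveal failure of the omitted reagent. One way to locate a fault in a bad lot is to swap in reagents from a working lot, one at a time, and see which restores the serum's signal.

The bypass is established for the original Abcam chikungunya kit, in which only some lots lose sensitivity. Its revised version, with specific IgM serum controls and an adjusted detection antibody concentration, detects known positives consistently. Kit controls that lose their signal when each reagent is omitted in turn do monitor those steps. Several other chikungunya IgM kits miss most positives in valid runs, for unknown reasons.

For other manufacturers and pathogens, an independent serum costs only a few wells, so include it anyway. By default, accept negatives only when the lot has detected weak-to-strong known positives and both the kit controls and the independent serum pass in the same run.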